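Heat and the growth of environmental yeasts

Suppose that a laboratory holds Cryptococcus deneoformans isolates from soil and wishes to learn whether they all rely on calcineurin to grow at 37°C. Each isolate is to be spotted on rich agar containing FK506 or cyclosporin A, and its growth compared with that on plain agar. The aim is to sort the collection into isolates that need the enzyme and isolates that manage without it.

An isolate that tolerates both drugs should remain unclassified until it has been tested genetically. Two weak responses look persuasive because the drugs act through different binding proteins. Yet in at least one tolerant strain of the related species C. gattii, deleting calcineurin clearly impairs growth on agar at 37°C, while the drugs do so only modestly. The difference is less definite for cyclosporin A.

Culture format matters too. That strain's mutants outgrow those of sensitive C. gattii strains on agar, but are about equally impaired in shaken liquid. Whether tolerant C. deneoformans isolates behave similarly has to be checked, as follows.

1. Make two independent deletions of the calcineurin catalytic subunit in each tolerant isolate and in a sensitive control. Agreement between the two guards against an incidental mutation.
2. Spot fivefold dilutions of parents and mutants on YPD agar with no drug, 1 µg/mL FK506 or 100 µg/mL cyclosporin A. Incubate at 24°C and 37°C for 48 hours. The comparison of untreated mutant with parent shows dependence qualitatively, although it cannot explain a weak drug response.
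3. Start triplicate shaken YPD cultures of parents and mutants at 0.2 OD600/mL, and follow them for 96 hours at both temperatures. Report these alongside the plates, since neither assay is known to be the more accurate.
4. Before substituting a drug for deletion in later work, repeat the spotting with vehicle, the standard dose and a higher soluble dose, with and without pretreatment. Accept a treatment only if it lowers the parent to the untreated mutant's level without further harming the mutant at either temperature. Extra harm would suggest another target. If no treatment passes, keep using the mutants.

Classify an isolate as needing calcineurin for normal growth at 37°C whenever both mutants show a heat-dependent defect, and state whether this holds on agar, in liquid or in both.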